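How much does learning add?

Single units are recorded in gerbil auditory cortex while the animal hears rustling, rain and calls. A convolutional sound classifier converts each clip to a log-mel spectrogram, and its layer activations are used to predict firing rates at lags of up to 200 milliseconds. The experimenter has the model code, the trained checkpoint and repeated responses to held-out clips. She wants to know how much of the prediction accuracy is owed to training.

The classifier starts from a spectrogram, which already predicts auditory responses. Untrained early layers usually preserve most of that information, so a sound control should begin near the score of its input, and the benefit of training may be small.

Create the control from the model code with default initialization, leaving the checkpoint and its normalization statistics unloaded. Keep preprocessing unchanged and average over several seeds. Permuting the checkpoint's weights is tempting because it preserves their distribution, but it can discard information and so inflate the benefit. Saturation is the suspected cause, though it is unproven, and scoring both controls reveals whether the choice matters for these sounds.

Next, regress firing rates on the log-mel input with the same procedure and the same 200 milliseconds of lags. If early control layers score far below this, examine them for saturated or silent units. Once they roughly agree, report trained accuracy minus control accuracy. Show beside it the strongest spectrogram model on validation data, having tried at least a cochleagram and log-mel.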